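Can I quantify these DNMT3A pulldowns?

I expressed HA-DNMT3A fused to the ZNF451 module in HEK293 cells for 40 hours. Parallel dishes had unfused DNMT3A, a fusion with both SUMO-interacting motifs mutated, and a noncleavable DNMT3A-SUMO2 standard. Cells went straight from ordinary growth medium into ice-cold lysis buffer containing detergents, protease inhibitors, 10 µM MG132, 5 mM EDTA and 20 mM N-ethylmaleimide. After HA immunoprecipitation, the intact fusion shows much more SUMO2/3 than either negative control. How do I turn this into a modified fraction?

You can quantify these samples by normal band densitometry. The time to worry about MG132 with this module is when living cells have been incubated with it. That treatment can decrease modification, probably by leaving too little unconjugated SUMO2/3. Labs have had mixed results, so test it against vehicle should you ever add a pretreatment.

Your cells first met the drug as they were lysed. By then, N-ethylmaleimide was inactivating the SUMO enzymes and EDTA was binding the magnesium needed for SUMO activation. With conjugation stopped, MG132 could not redistribute SUMO. Keep your buffer and proceed as follows.

1. Choose unsaturated HA and SUMO2/3 images in which the samples and standard were run and probed together.
2. Measure the SUMO2/3 signal over the modified DNMT3A species in each lane, and subtract local background.
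3. Measure the HA signal for the same sample, including both unshifted and shifted forms, and subtract background again.
4. Calculate R by dividing the SUMO2/3 signal by the HA signal. This corrects for unequal expression and recovery.
5. Divide each R by the R of your noncleavable standard. Report this as an approximate modified fraction, because molecules carrying several SUMOs push it upward.
6. Compare the intact fusion with both controls. Your double mutant is the right inactive reference, since changing only one motif can leave activity in cells.
7. Repeat with independent transfections and show the individual values. In the next round, give one extra dish 5 µM ML792 for four hours. This blocks the SUMO E1, so genuine conjugates should disappear.

If the difference holds and the bands respond to ML792, the straightforward reading is correct, and the module is increasing SUMO2/3 modification of your fusion. The blot you already have counts as your first replicate.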